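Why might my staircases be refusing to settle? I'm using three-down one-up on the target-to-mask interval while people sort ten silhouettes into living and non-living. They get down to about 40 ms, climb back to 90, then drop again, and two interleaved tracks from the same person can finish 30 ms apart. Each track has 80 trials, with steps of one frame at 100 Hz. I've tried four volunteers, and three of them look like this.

My best bet is that your silhouettes differ a lot in difficulty. If some are recognisable at 30 ms and others need 100, the pooled psychometric function is shallow, so the track drifts with whichever pictures happen to come up. Staircases also never stop moving, and with 10 ms steps, swings of two or three steps are normal.

You can check with the data you have. Pool each person's tracks and plot accuracy against interval for each silhouette, then see which pictures caused the errors on the climbs. If the same two or three keep appearing, replace them, or analyse them separately. Match the set roughly for size and filled area, and present it in shuffled blocks of ten within each track so that hard items can't pile up.

If those errors are spread across pictures and occur even at long intervals, suspect lapses or key confusions. One slip raises the interval, and it takes three correct answers to undo it. Add feedback, a break every 50 trials or so, and about 10% easy trials at 200 ms that don't drive the staircase. More than about 5% errors on those points to attention or response mapping.

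If both tracks instead rise and fall together, the observer is changing, through fatigue or through learning the pictures. Show all ten unmasked first, give 40 to 60 practice trials, and use a fresh mask on every trial.

For the next run, I'd keep the rule and the one-frame steps, start at about 120 ms, and collect 120 to 150 trials per track. Estimate the 79% point by fitting one curve to all the trials from both tracks, with guessing fixed at 50% and a small lapse rate. That may rescue your existing data too.

If the estimates are still unstable, switch to constant stimuli at 20, 40, 60, 80, 100 and 150 ms, with each silhouette shown five times at each interval.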